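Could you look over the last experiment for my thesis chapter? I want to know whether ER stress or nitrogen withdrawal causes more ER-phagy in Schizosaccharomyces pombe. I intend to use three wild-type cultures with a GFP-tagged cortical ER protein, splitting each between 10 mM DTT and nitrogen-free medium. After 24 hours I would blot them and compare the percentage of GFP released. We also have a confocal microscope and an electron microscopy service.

A free GFP band appears after ER has been captured, delivered to the vacuole and digested, so a treatment that slows a late step can look like a poor inducer. In your species, DTT can release less GFP than starvation while generating more autophagosomes with membrane inside. This has only a single comparison behind it, with neither strains nor timing aligned, but do not rest the chapter on blots alone.

The most valuable addition is the confocal. Add Cpy1-mCherry to mark vacuoles, include a 12-hour sample, and image every flask when you harvest it for blotting. Quantify vacuolar GFP relative to total cellular GFP. Lower cleavage under DTT despite equal or higher vacuolar signal points to a proteolysis problem. Lower values in both assays should be described as lower delivery.

Use the electron microscopy service if you also want to measure capture, by counting autophagosomes that enclose a membrane ring in fusion-defective fsc1Δ cells after 12 hours.

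For the main figure, try the delivery ranking first, and place each culture's blot beneath its images.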